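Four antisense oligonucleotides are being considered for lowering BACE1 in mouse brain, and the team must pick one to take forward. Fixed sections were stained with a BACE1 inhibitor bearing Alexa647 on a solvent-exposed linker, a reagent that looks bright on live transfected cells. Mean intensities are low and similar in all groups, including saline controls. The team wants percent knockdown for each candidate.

Start from how intensity arises: I = B + kEθ. Here B is background, k is a brightness factor, E is accessible enzyme, and occupancy θ equals c/(c + Kd) at free probe concentration c. Knockdown is therefore 1 − (I_treated − B)/(I_control − B). When θ is small, the denominator sinks into noise and the candidates cannot be ranked.

The relevant Kd belongs to the whole conjugate. A dye rivals the inhibitor in size, and an Alexa647 version can bind roughly a hundred times more weakly than a rhodamine version despite an exposed linker. If Kd rises from c/20 to 5c, occupancy drops from nearly complete to one sixth. Live transfected cells can still look bright while fixed tissue stays blank.

It follows that the probe needs attention first. Remake it with Alexa488, and measure its potency alongside the parent and the old probe, since this dye preference has been established for very little chemistry. Titrate on fixed control sections. Obtain B from neighboring sections preblocked with about 2 µM unlabeled inhibitor, and confirm it with knockout tissue. Apply the knockdown formula only when controls clearly exceed B.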